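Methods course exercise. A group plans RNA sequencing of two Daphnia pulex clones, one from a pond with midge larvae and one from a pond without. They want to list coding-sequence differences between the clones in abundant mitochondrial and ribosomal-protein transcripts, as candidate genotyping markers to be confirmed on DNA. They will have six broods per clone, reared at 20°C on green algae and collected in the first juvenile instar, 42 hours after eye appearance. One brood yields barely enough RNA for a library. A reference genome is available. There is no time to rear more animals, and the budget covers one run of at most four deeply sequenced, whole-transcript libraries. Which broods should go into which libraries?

There are twelve broods, at most four libraries, and barely enough RNA in any single brood. The goal is to find sequence differences between two clones, so the usual need for replicates to estimate expression variance does not govern the design. Broods within a parthenogenetic clone should share essentially the same genotype, and pooling them loses little relevant information.

Developmental timing and predator history could alter expression, but they would not change the coding sequence within a clone, and these transcripts should be abundant regardless. Having only one clone per pond prevents attributing differences to midges, but the group only wants markers. Unequal brood contributions are similarly harmless when the broods are genetically alike. Algal RNA should mostly be excluded by mapping to the reference.

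Low input is a more practical danger. Using one brood per library would leave eight unused while risking failed or heavily duplicated libraries, with no chance to rear replacements. Pooling all six broods into one library per clone solves that, but leaves each clone dependent on a single preparation. Two pools of three give roughly triple the minimum input and an independent view of each variant.

A mislabelled brood could hide in a pool, although it would tend to make that clone's two libraries disagree, particularly at mitochondrial sites. Allele-specific expression, RNA editing and reads from similar gene copies could also mimic genotype differences. Separate broods would not cure these, and the planned DNA confirmation is the appropriate safeguard.

I would make four libraries, two per clone, each from three randomly assigned broods of that clone, using every brood once and never mixing clones. I would list only well-covered differences on which both libraries of each clone agree, then confirm those on DNA as intended. I am very confident that this allocation suits the purpose, though the number of markers will depend on how closely related the clones are.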